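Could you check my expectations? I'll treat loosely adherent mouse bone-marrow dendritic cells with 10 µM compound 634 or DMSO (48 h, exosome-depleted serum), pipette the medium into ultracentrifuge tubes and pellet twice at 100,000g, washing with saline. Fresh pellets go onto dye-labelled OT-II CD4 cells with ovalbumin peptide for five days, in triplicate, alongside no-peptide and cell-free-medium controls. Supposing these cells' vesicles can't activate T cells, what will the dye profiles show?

The step that matters most is pipetting off the medium. Loosely adherent dendritic cells come away with it, and you describe no low-speed spin or filter before the ultracentrifuge. Every collected cell will pellet, and the saline wash simply pellets it again. Spinning and resuspension will damage some, but they are not a reliable way to kill cells, and using fresh pellets preserves the survivors.

Those cells carry MHC class II and costimulatory molecules, and you then supply a peptide that needs no processing. Roughly a few hundred to a thousand dendritic cells per well can drive clear OT-II division. If a culture of several million sheds even 10%, only a few percent of those need survive and reach each well. Compound 634 could also change their adhesion, survival or maturation, producing an apparent treatment effect on vesicles.

Protein aggregates and serum material will pellet too, but they cannot themselves present peptide to OT-II cells. They would need to act through residual presenting cells or be mitogenic, so they are a much smaller concern. Free compound and DMSO are diluted heavily by the wash and again in the well.

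Your controls won't expose the cells. Without peptide they have no cognate antigen to present, and medium that never contained cells has none to carry over. Both controls will make the response look convincingly vesicle-dependent.

Even with inactive vesicles, expect several peaks of dye dilution in the pellet-plus-peptide wells from both DMSO and 634 cultures, possibly to different extents. The no-peptide and cell-free-medium wells should remain largely undivided, provided your T cells are well purified. Before ultracentrifuging, clear the medium at about 300g for 10 minutes and 2,000g for 20 minutes, then spin at 10,000g or filter if you want small vesicles. Check the final pellet for cells by microscopy. With that clearing, inactive vesicles should give the single undivided peak.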